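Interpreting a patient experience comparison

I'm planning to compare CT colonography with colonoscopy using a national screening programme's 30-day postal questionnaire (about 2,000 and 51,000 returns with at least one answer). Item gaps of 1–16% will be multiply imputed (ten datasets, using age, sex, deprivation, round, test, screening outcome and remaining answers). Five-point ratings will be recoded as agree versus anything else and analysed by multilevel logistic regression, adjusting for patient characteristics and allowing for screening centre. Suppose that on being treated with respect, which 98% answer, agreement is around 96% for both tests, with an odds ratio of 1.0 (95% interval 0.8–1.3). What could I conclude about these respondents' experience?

Could the imputation have hidden a difference between the tests? On this item it supplies only 2% of the answers, so the estimate rests almost entirely on what people actually ticked. Even if those who skipped it truly agreed only 80% of the time, overall agreement would fall by roughly 0.3 percentage points. To conceal a meaningful gap, skippers would have to be largely dissatisfied with one test and content with the other, and nothing here suggests that. The gaps of up to 16% belong to other questions, and pooling the ten datasets carries the imputation uncertainty into your interval.

That interval is narrow in practical terms. Against 96% agreement for colonoscopy, odds ratios of 0.8 to 1.3 correspond to about 95% to 97% for CT colonography.

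You could conclude that nearly all respondents felt treated with respect whichever test they had, and that after allowing for patient characteristics and centre, any difference in agreement is unlikely to exceed about one percentage point either way.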